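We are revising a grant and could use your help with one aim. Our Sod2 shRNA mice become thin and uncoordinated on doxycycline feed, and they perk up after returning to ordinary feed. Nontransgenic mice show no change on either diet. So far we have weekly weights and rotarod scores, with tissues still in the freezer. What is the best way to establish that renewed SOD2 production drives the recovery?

Build the aim around restoring SOD2 without changing the feed. Doxycycline impairs translation in mitochondria and may selectively sicken deficient animals. Ordinary feed removes that burden as it releases the knockdown, and unaffected nontransgenic mice cannot distinguish the two effects.

Package hairpin-resistant Sod2 cDNA in an AAV that reaches the affected tissues, and find a dose giving approximately normal levels without cardiac overload. Randomize symptomatic mice, matched for performance, to this or empty vector, **keeping both on the same doxycycline dose**. Add withdrawal, uninduced, medicated nontransgenic and healthy vector-treated groups.

Track weight and rotarod for around twelve weeks. Sample nervous tissue, heart and muscle initially, early and finally for SOD2 and aconitase activity, and count neurons.

Benefit from the vector supports your claim. Benefit from withdrawal alone, especially before SOD2 returns, suggests drug relief, but first exclude failed delivery, vector toxicity and lost neurons. Because evidence for the drug effect is modest and laboratories report differing results, also propose testing doxycycline in an independent SOD2-deficient model.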